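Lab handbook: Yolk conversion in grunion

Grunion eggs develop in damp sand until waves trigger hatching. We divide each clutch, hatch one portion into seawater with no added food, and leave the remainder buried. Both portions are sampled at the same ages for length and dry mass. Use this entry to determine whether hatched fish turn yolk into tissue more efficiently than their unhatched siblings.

1. Collect fish at the split and frequently over the first two days, because yolk may vanish quickly.
2. Before drying anything, photograph every fish from below under a dissecting microscope, opening opaque bellies. Score yolk, foreign gut contents and feces separately. This matters most, because hatchlings may swallow microbes and debris even in clear seawater. Their buried siblings show how an unfed gut looks.
3. Keep only ages before foreign material appears for conversion estimates. Digested material builds tissue, so emptying the gut cannot rescue later samples.
4. For each clutch and treatment, divide dry tissue gained by dry yolk lost. Leave gut contents out of both weights, since undigested matter adds mass too.
5. Check when any size advantage begins. If it follows ingestion, report greater growth in seawater, with yolk use and incidental feeding as possible causes. Size cannot separate them.

These precautions rest on qualitative evidence from one frog species, with the effect on growth unmeasured. Your photographs will help show whether they apply to grunion.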